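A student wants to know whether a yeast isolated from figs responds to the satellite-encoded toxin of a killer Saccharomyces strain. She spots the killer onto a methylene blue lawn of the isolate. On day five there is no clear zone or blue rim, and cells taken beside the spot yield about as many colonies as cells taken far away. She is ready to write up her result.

**Do three agreeing readouts establish that the isolate is unresponsive?**

No. All three measure inhibition or death, so all can miss living cells changing shape.

**What should she do before recording a negative?**

She should keep incubating and watch for a white, raised halo. Timing is uncertain, so a known halo-forming pair should set the endpoint. Halo or not, she should compare ratios of elongated to normal cells near and far from the spot under a microscope.

**When can she attribute a halo to the toxin?**

She can do so only if it is absent around the toxin-cured producer, since starvation also causes elongation.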